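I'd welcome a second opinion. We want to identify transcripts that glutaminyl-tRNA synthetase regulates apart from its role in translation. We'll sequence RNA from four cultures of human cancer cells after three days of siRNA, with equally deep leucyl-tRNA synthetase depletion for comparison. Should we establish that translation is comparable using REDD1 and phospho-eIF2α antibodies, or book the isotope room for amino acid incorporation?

Consider what the antibodies would see: the stock on hand at one moment. Stocks reveal manufacturing rates only if disposal is alike between samples. People labelling fresh mitochondrial protein in T cells meet this when lysosomes keep consuming it during a warm wash. Cells with brisk turnover appear to synthesise less, even with identical timing.

REDD1 is your stock, and you can't assume that its supply or disposal stays fixed for days. Nor does eIF2α register every kind of inhibition. For reasons still unexplained, both can look untouched when one synthetase knockdown cuts synthesis about 70% and another, equally deep, spares it. Your supposedly enzyme-specific transcripts might just be responding to that gap.

Book the room, and measure both targets when you harvest RNA. Use a two-hour [³⁵S]methionine/cysteine pulse in complete medium, normalise acid-precipitable counts to cell number, and include non-targeting and cycloheximide background controls. If either target lowers synthesis, add cultures held at a similar deficit with cycloheximide for three days, changing drug and medium daily. Sequence those too, and treat any shared transcript changes as potentially due to reduced translation.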